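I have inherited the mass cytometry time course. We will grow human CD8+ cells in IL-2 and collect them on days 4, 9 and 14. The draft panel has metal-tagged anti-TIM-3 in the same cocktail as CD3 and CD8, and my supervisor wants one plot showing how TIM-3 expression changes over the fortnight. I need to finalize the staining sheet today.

Normally I would add that cocktail to intact cells, but it would never reach the TIM-3 that late effectors can keep inside. My curve could slope downward while their total protein climbs. I'll surface-stain, fix and permeabilize duplicate tubes, then give one more of the same anti-TIM-3 and the other buffer. After background subtraction, I'll plot total and surface signals separately against each donor's day 4 values. The evidence is narrow and this adaptation is unvalidated, so I'll check specificity on TIM-3-negative cells and the trend by whole-cell immunoblot.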